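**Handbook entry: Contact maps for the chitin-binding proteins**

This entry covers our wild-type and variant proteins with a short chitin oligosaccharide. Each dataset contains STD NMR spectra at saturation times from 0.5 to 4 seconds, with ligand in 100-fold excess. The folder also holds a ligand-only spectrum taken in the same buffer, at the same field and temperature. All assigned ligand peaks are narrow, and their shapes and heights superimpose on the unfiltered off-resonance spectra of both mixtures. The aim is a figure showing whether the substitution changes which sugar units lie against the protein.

Most people would begin by calculating STD effects and scaling them to the strongest proton, and that is correct for these samples. The approach fails when binding exchange selectively broadens ligand protons until their STD vanishes, leaving a surviving signal to define 100%. Such a protein needs a qualitative account of broadening and STD together. Here the free and mixed peaks superimpose for both proteins, so use the normal procedure.

1. Process the on-resonance and off-resonance spectra with identical phasing, baseline treatment and window functions. The effects are small differences, which unequal processing can distort.

2. Choose resolved protons from each sugar unit and use the same integration limits throughout. Report overlapping signals as a group, because their contributions cannot be assigned separately.

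3. Calculate STD = (I_off − I_on)/I_off at every saturation time, where I_off and I_on are the two integrals. Dividing by I_off puts signals of different sizes on the same scale.

4. Obtain each proton's initial build-up slope by fitting STD(t) = A(1 − exp(−bt)) and multiplying A by b. Values taken at one long saturation time favor protons with slow longitudinal relaxation, and slopes reduce that bias.

5. Divide each slope by the largest slope for that protein and multiply by 100. Treat the proteins separately, since their overall saturation transfer may differ.

6. Mark the percentages on two drawings of the ligand. Label any unit without measurable STD as "no contact detected." That wording is justified because its signals remain sharp enough to reveal an effect.

7. Compare the wild-type and variant patterns directly, as both datasets have intact line shapes. Interpret only differences larger than the fitting uncertainty, and describe them as changes in relative contact, because the maps do not measure affinity.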